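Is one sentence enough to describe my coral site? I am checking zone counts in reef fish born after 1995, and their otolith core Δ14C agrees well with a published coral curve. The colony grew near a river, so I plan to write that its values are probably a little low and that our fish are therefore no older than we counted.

**Best answer:** The location cannot tell you that. Freshwater can lower Δ14C, yet a coral beside a river can still read higher than local fish. A high curve reaches each value later, so matching fish would be older than you counted.

Get archived adult otoliths with known capture dates, mill about 0.2 mm from their edges, and regress edge Δ14C on mid-formation date. Subtract that line from the coral over shared years and divide by the annual drop. A positive answer approximates the years your counts are missing. Report that measured offset.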